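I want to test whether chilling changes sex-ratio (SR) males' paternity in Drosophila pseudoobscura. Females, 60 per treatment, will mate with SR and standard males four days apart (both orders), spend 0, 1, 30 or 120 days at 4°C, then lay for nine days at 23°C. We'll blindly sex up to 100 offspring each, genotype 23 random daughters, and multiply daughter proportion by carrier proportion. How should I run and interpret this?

Run it as planned, and read each female's product as the fraction of her offspring sired by the SR male. Use virgin females lacking SR, observe both matings, and randomise them to chilling durations within each mating order.

The calculation works because SR males sire almost exclusively daughters, all carrying the SR chromosome, while the standard male's daughters carry none. Carrier daughters as a fraction of the whole brood are therefore the SR male's share. For example, 70% daughters with 57% carriers gives about 40% SR paternity. With 23 daughters genotyped, an individual estimate is uncertain by up to roughly ten percentage points (one standard error), but this averages down well across dozens of females.

Analyse duration, mating order and their interaction, treating the female as the replicate and allowing for variation between broods. Order matters because the second male usually sires more. If chilling lowers SR paternity in both orders, SR males are at a disadvantage after cold storage. If it shifts paternity towards the first or second male regardless of genotype, it has changed sperm precedence.

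An effect already present at one day points to cold exposure itself, whereas one that grows at 30 and 120 days points to prolonged storage in the cold, including the ageing that accompanies it. Report survival, the number of females producing offspring and brood size alongside paternity, since your estimates describe the females that breed.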